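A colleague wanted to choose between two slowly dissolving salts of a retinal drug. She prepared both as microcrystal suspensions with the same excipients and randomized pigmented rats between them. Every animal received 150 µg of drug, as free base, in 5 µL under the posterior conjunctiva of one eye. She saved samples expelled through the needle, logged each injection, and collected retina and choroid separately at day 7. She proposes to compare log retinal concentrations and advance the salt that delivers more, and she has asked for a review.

Her approach is sound. The thing to check in a comparison like this is whether the formulations went in at different volumes. At a fixed dose of slowly dissolving particles, a compact subconjunctival depot can give several times the retinal level of a large, dilute one, possibly because spreading increases loss to conjunctival blood vessels and lymphatics. The evidence for that is limited, but a salt that needed heavy dilution could lose the comparison for that reason alone.

Here both salts went in at 5 µL, with the same dose and placement. There is no volume difference to confound the ranking and no large bleb to shrink. She should proceed as planned.

1. Assay the saved needle samples to confirm that the salts delivered comparable doses. Review the injection log for reflux, applying the same exclusion rule to both groups.

2. Confirm that the assay can quantify the lower group, and include any active metabolite. Report how many samples fall below the limit.

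3. Keep the retinal results separate from those for choroid and pigment epithelium. If the drug binds melanin, a little pigmented tissue can inflate a retinal value.

4. Take natural logs of the retinal concentrations, with one value per animal, and compare the groups using Welch's t test.

5. Exponentiate the difference in mean logs and its 95% confidence limits. This gives the ratio of geometric mean concentrations and its interval.

6. Advance the higher salt if the interval supports a useful advantage and tolerability is acceptable. If the interval is wide and includes one, report the ranking as unresolved. A follow-up needs roughly 1 + 16(s/ln R)² animals per group for 80% power at two-sided 5% significance, where s is the standard deviation of the logs and R is the fold difference worth detecting.

Her conclusion will apply to day 7 at this dose. It needs no additional volume groups or correction.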